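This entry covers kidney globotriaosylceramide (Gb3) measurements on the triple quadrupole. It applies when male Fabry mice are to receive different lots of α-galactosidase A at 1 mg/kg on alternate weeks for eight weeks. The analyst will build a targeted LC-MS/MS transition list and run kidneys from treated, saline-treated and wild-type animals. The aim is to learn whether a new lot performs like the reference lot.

Kidney Gb3 in these mice is a mixture whose parts respond differently. Enzyme reduces the non-hydroxylated part, while the mono- and dihydroxylated parts stay essentially constant, for unknown reasons. Around half of the total persists, and two lots can give the same total without being equivalent.

1. List transitions for species with zero, one and two extra hydroxyls, because a targeted run records only what is requested. Count ordinary d18:1/16:0 Gb3 as zero, and add 15.9949 Da to the precursor for each extra hydroxyl.
2. Confirm the assignments at high resolution, because a quadrupole cannot distinguish nearly identical masses. Positive-ion scans of protonated ions across m/z 750–1600, with 2 ppm tolerance, are suitable.
3. Quantify against an internal standard and normalize to protein. This corrects for recovery and the amount of tissue.
4. Sum each class within each mouse. This is the key step, since pooling an unchanged class with a responsive one pushes the ratio between lots toward one.
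5. Give each class and the total as a percentage of the saline Fabry value, and calculate each class's share of the residual. These figures show what responded and what is left.
6. Display wild-type kidney too, because the normal baseline is above zero.
7. Regroup by chain length and unsaturation, to verify that persistence goes with hydroxylation across those groups.

Accept the total as the endpoint when the hydroxylated classes are minor or decline in parallel. Review dose and delivery when much non-hydroxylated Gb3 remains. When the hydroxylated classes are substantial and unchanged, tabulate them separately. The non-hydroxylated sum has not been shown to distinguish real lots better, but in that case try it first, and report the total with it.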